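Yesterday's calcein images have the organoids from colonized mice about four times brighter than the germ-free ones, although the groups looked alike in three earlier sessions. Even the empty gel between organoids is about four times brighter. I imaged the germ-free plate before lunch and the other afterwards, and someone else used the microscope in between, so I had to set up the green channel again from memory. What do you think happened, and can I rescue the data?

Almost certainly the acquisition settings changed. Empty gel brightening by the same factor as the organoids points to exposure, gain, illumination or binning, and your three earlier sessions support that.

You may be able to rescue the comparison:

1. Compare the metadata in the original files, including objective and bit depth. Check for saturated pixels too, since clipped organoids can't be recovered.

2. If only exposure time differs, subtract the camera offset, measured from a dark frame, and divide by exposure time.

3. If gain or illumination differs, image one stable fluorescent sample at both settings to get a correction factor, because these don't always scale linearly.

4. If the settings weren't recorded, subtract the offset and divide each organoid's intensity by that of nearby empty gel. This is approximate and assumes equal dye loading and washing.

If the settings prove identical, check for a manually adjusted lamp or filter, then whether the afternoon plate sat longer in dye, which could brighten both gel and organoids and would mean repeating.

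I expect the difference will largely disappear after correction, but I'd treat this session as supporting evidence only. For the repeat, put both groups on one plate, keep the time from loading to imaging equal, and load a saved preset. Many microscopes can also restore settings directly from an earlier image file.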